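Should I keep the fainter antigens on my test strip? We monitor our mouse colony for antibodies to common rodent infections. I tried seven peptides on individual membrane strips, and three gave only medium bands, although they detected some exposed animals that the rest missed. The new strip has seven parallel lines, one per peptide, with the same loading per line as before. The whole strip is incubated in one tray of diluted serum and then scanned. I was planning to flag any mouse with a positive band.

Keep them, and read the strip as you planned.

The time to worry about medium responders is when peptides are stirred together and applied to the same patch of surface. Each is then surrounded mostly by unrelated molecules, which probably stops antibodies from gripping with both arms. The signal tends to fall below what the best peptide gives alone, and animals near the threshold can turn negative.

What settles your case is that every peptide has its own line at unchanged loading. An antibody spans only nanometers, so the contents of the next line have no bearing on its grip. Bathing all seven lines in the same serum does not thin out any of them.

Subtract the local membrane background, set each line's threshold using known negative mice, and flag animals with any band above threshold. Check the false-positive rate for the strip as a whole. Reports on combining peptides are not uniform across labs, so run a few archived sera, including faint positives, on old and new strips when you accept the first lot.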